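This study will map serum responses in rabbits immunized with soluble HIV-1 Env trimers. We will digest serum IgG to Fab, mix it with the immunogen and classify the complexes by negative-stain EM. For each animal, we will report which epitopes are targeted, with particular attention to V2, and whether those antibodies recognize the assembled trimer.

We will retain protomer fractions and classes, but will not score Fab-bound protomers as proof of trimer destruction. Certain macaque V2 Fabs occupy only protomers with one Env and bind whole trimers with another. Rabbit sera may or may not do the same, so we will test them.

Each sample will have an identically incubated Fab-free partner for comparing protomer counts. Sera with suspected V2 binding confined to protomers will be imaged again on CH505.N156Q SOSIP stabilized with chimeric gp41, E64K and A316W. Those that neutralize better without the N156 glycan will go first.

Because some N156 mutants have poor PGT145 binding and more non-native particles, we will check binding before using that column. Every lot must show intact trimers by EM before it receives Fab.

Bare CH505 trimers will be inconclusive, since strain-specific antibodies may simply miss this Env. ELISA will not decide the matter, since free protomers also give signal. We will score an animal as positive for V2 trimer binding when class averages show Fab at that site on either intact trimer.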